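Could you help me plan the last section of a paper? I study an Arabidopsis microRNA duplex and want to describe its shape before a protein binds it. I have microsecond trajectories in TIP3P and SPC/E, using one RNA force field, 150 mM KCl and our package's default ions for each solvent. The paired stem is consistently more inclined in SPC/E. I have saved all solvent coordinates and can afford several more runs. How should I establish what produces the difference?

Trajectories like yours come from a setup in which choosing a water model also selects ions fitted to it. You therefore changed two things. The potassium commonly paired with SPC/E gathers more in the major groove and on phosphates, where it plausibly screens backbone repulsion and lets the helix compact. Both boxes can read 150 mM while the RNA carries different numbers of bound ions, so a hydration analysis alone could credit the wrong cause.

Here is the plan I would follow.

1. Add SPC/E with the TIP3P ions and TIP3P with the SPC/E ions. These are the decisive runs, although they serve only as controls.
2. Give all four systems the same box size and ion numbers, since both influence binding.
3. Average inclination over the paired stem, dropping two pairs at each end. Skip end-to-end distance, because fraying distorts it. Run replicates, as you may be resolving only about a degree.
4. Within SPC/E, subtract the inclination with TIP3P ions from that with SPC/E ions. Do the same within TIP3P. Average the two results for the ion contribution, and subtract that from your original SPC/E-minus-TIP3P gap for the water contribution. Report an interaction if the two results differ by more than noise.
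5. Histogram each cation's distance to its nearest RNA atom. Put shell boundaries at the minima, near 3.5 and 6.3 Å, and count the ions in each shell. Check whether the set that binds more also raises inclination in both waters.

Expect ions to explain half or more, with some role left for water. That expectation has a narrow basis, and any bulges or mismatches in your duplex take it further from tested ground. Until your controls finish, write that ion parameters are the likely main cause. Even then, you will not have shown which setup better represents the real molecule.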